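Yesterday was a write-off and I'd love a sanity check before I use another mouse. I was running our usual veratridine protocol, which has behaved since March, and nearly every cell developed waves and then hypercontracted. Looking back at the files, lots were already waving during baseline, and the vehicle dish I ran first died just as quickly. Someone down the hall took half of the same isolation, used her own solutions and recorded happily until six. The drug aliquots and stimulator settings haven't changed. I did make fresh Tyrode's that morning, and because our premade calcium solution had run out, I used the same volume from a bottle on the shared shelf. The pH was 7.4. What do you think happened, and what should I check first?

My bet is that the shared calcium bottle was more concentrated than your usual stock. Using 1 M in place of 100 mM, for example, would give you 10 to 18 mM calcium. The baseline waves and vehicle deaths clear the veratridine, and your colleague's good day clears the isolation.

Before using another mouse:

1. Compare the bottle's label with your old stock's concentration and calculate what you added. Ask its owner if anything is unclear.
2. If you have leftover Tyrode's, measure its calcium with a blood gas analyzer or colorimetric assay, diluting if needed. A normal pH tells you nothing about calcium.
3. If calcium is right, look for another mixing error, especially omitted potassium or magnesium, or low sodium. Osmolality should be around 290 to 310 mOsm/kg, though that will only catch large errors.
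4. Remake the Tyrode's with a verified calcium stock and flush the reservoirs and lines.

Then borrow some spare cells and your colleague's buffer, and compare it with your old and new batches for fifteen minutes of pacing. If only yesterday's batch causes waves, go ahead with your usual protocol. If cells fail even in her buffer on your rig, check the bath temperature, clean the chamber and replace the tubing.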